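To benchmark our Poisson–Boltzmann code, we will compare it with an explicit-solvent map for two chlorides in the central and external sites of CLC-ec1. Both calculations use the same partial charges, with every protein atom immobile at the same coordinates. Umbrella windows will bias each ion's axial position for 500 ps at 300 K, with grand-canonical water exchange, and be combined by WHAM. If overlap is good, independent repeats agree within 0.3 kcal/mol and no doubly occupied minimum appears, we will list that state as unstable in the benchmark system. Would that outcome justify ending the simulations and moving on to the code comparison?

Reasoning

What is being claimed? The state would be called unstable in one rigid model. That is narrower than a claim about the real transporter, so I only need the simulation to describe that model correctly.

Is 500 ps too short? It would worry me with a flexible protein. Here, no side chain or backbone can relax slowly. Could buried water be trapped in the wrong arrangement? Grand-canonical exchange addresses that directly. Could the ions be stuck sideways while only their axial positions are biased? The sites are narrow, which leaves little room for hidden alternatives. Good overlap and independent repeats within 0.3 kcal/mol make the remaining sampling risk small.

Could freezing the protein remove a real minimum? Yes, it could. Two nearby chlorides repel strongly, and fixed atoms cannot move to screen them. The position and charge of the gating glutamate also matter at the external site. Real CLC-ec1 may therefore hold two ions where this model cannot. Would longer runs change that? They would not, because it is a property of the chosen coordinates and charges. Both calculations share those.

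Do they also share the same screening? That depends on one setting. An immobile protein with fixed charges has no dielectric response, so its interior corresponds to a dielectric constant of one. A customary continuum value of two, four or more would add screening absent from the simulation. That could shift the energies substantially and even change whether double occupancy looks stable. I would then be mistaking a difference between models for a fault in the code.

So yes, I am fairly confident that this outcome justifies ending the simulations. List the state as unstable in the benchmark system, and start the comparison with the protein dielectric set to one.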